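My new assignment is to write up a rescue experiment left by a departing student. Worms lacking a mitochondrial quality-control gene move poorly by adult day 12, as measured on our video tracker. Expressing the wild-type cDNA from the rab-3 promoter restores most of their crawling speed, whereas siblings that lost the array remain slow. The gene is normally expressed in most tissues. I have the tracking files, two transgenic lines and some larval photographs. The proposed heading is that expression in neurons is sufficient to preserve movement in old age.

I should map where the rescue protein is made through day 12 before using that heading. The rab-3 promoter can add intestinal expression from around day 5, which would give these worms a week of gut rescue before tracking. Their array-free siblings lack both sources, so that comparison cannot separate them.

I'll image a tagged version on days 1, 5, 10 and 12, checking the posterior intestine against equally old nontransgenic animals, since old guts glow anyway. Only a few rab-3 lines support this concern and constructs vary, so both of ours need examining.

A dark gut won't settle it, because amounts too faint to see may still work. I'll also express the cDNA from an intestinal promoter, confirm that it is present in old adults, and track those worms. If they move equally well, leakage could account for our rescue, though neurons might still help. If they stay slow, the neuronal case strengthens.

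Meanwhile, I can claim rescue by the transgene, acting in neurons, intestine or both.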